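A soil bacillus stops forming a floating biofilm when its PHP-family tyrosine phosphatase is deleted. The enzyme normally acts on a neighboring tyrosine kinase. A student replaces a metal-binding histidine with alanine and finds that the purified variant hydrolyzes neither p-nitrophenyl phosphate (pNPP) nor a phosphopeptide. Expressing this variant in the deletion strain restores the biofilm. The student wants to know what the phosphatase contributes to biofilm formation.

Reporting a scaffolding role would treat the variant as dead when it may still be working. A PHP histidine mutant can fail on both artificial substrates yet dephosphorylate its kinase about as fully as wild type in an endpoint assay. How often this happens is unknown, so test the kinase directly.

1. Make additional variants, including alanine at the motif III catalytic arginine, the better candidate for complete inactivation.
2. Purify the autophosphorylated kinase domain from Escherichia coli.
3. Incubate 5 µg each of kinase and phosphatase in 50 µl at pH 8 with 1 mM manganese chloride for two hours at 37°C. Include wild-type, no-enzyme, and EDTA controls.
4. Immunoblot for phosphotyrosine and total kinase. Divide each phosphotyrosine-to-kinase ratio by the no-enzyme ratio. Only values that stay near one indicate inactivity.
5. Complement with a variant that passes, checking its abundance and folding.

If the biofilm stays absent, catalysis is probably required. If it returns while the cellular kinase remains hyperphosphorylated, a noncatalytic role is supported. The original rescue shows only that the histidine is dispensable.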